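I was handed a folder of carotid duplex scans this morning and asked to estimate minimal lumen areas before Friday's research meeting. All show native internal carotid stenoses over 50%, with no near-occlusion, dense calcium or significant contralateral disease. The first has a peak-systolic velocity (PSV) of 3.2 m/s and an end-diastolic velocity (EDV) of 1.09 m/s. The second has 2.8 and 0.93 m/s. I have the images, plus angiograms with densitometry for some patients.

A quick answer would call the first lesion tighter, and that could be backwards. Past roughly 7 mm, longer stenoses tend to give faster jets through the same area. I would have guessed that drag slowed them.

So I need each total length, L, taken in diastole from the view where it looks longest. Then I'll calculate A = 0.31 × L/(PSV − 2.02) and compare it with A = 0.12 × L/(EDV − 0.63), remeasuring if they clash. If the first lesion is 22 mm and the second 9 mm, their areas come to about 5.8 and 3.6 mm². The slower one would be tighter.

I'll flag anything under 7 mm, skip velocities below or barely above those subtracted constants, and reject areas bigger than the normal distal lumen. Someone should repeat my duplex lengths, since that measurement is unvalidated.

Not every lab finds this relationship, so I'll check against densitometry whether it beats velocity alone and leaves errors unrelated to length. Either way, my numbers will be too rough to decide treatment.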